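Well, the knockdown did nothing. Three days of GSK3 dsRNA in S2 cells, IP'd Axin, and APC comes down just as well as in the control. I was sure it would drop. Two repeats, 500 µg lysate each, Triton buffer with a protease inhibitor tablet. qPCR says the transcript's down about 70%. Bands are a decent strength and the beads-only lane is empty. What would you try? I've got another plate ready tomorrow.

My first suspect is the buffer, if that tablet is protease inhibitors only. Without phosphatase inhibitors, Axin and APC can be dephosphorylated during the IP, making control and knockdown look alike. Tomorrow, add 20 mM NaF, 20 mM beta-glycerophosphate and 1 mM orthovanadate to the lysis and wash buffers, keep everything cold, and limit the IP to two hours.

Next is leftover kinase. A 70% drop in transcript can leave plenty of active Shaggy. The quickest check is to blot your existing inputs for Armadillo, which should accumulate if GSK3 activity really fell, and for Shaggy if you have an antibody. Plain S2 cells have little cadherin, so a rise should be easy to see. If Armadillo is flat, you haven't tested the idea yet. Extend the RNAi to five days, redosing on day three.

For tomorrow's plate, I'd go straight to an inhibitor. If it's untreated, split it between DMSO and about 10 µM CHIR99021 for four hours, or use 25 mM LiCl against a NaCl control. If it already has dsRNA, treat half the same way. Blot for Armadillo again, and look for faster migration of Axin or APC as a sign of lost phosphorylation. Quantify APC relative to the Axin recovered, on unsaturated exposures, and check both inputs, because GSK3 inhibition can change their abundance and hide a shift.

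Finally, the result may be right. APC binds the Axin RGS domain through its SAMP repeats, which doesn't require phosphorylation, while APC phosphorylation mainly strengthens beta-catenin binding. If Armadillo rises and the ratio holds over three repeats with phosphatase inhibitors, I'd accept that bulk association doesn't need GSK3 here, and probe those same IPs for Armadillo, where a change is more likely.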